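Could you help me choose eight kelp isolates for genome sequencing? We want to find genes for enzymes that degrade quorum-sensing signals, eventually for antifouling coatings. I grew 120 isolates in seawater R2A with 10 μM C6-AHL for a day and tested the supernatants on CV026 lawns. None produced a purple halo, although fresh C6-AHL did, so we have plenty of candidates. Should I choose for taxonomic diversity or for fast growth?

Hold the sequencing order, because these plates have not yet identified any degraders. Seawater R2A can wipe out the CV026 response to that dose even when sterile. Your fresh standard shows only that the stock and reporter work, and you could easily sequence eight inactive strains. Sterile R2A incubated with AHL for a day will let you check this. The cause is uncertain, so I would rebuild the shortlist with the cells out of the medium.

1. Establish that 10 μM C6-AHL in cell-free phosphate-buffered saline (PBS) still gives a strong halo after the incubation below.
2. Regrow the isolates to turbidity in your R2A. Centrifuge 0.5 mL portions for 5 minutes at 7,000 × g, draw off all the medium, and rinse once with PBS.
3. Take up each pellet in 0.5 mL of 1× PBS containing 10 μM C6-AHL. This is the change that matters most.
4. Shake for up to 24 hours at 30°C and 150 rpm, alongside cell-free PBS with and without AHL. Check that the pH finishes below 7.5 to guard against alkaline inactivation.
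5. Overlay LB plates with 5 mL of 0.7% agar seeded 1:100 with overnight CV026. Put equal volumes of cleared supernatant into 6 mm wells and read after 24 hours at 30°C.
6. Provided the incubated AHL control is clearly purple, shortlist isolates with weak or missing halos. Expect a minority, though rates vary.
7. Repeat those with cells killed at 100°C for 15 minutes. If the halo still disappears, suspect adsorption or heat-stable activity.
8. Extract with ethyl acetate and measure AHL by liquid chromatography with mass spectrometry. Calculate percent loss as 100 × (1 − sample signal / incubated control signal).

Choose your eight from isolates with confirmed, heat-sensitive depletion, and then favor diversity. Keep the others frozen, since this screen can miss secreted enzymes and strains that need more salt.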